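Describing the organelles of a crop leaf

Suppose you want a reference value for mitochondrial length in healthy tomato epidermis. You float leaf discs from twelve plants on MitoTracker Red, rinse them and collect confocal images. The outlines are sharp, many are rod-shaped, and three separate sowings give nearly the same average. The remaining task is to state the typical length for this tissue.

Such lengths come from dye-exposed organelles, so any staining effect recurs in every sowing. In Arabidopsis, MitoTracker Red can make mitochondria look larger and longer than fluorescent protein markers do. Evidence is limited, and tomato needs its own check.

Take the reference from unstained plants stably expressing a mitochondrial reporter. Then stain some reporter plants, mock-stain others, and compare their median lengths in the reporter channel. Until then, describe your values as stained lengths that may overestimate native length. Identically stained groups can still reveal a strong treatment response.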